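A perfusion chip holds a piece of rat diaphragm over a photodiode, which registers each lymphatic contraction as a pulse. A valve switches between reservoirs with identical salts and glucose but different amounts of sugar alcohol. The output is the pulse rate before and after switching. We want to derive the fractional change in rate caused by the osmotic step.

Model the rate as f = f₀ × H(osmolarity) × S(dose, time), where S is the solute's own effect. Normalizing leaves (H₂/H₁) × (S₂/S₁).

For sorbitol, S is roughly 0.8 at 16.5 mM and 0.5 at 33 mM, so it does not cancel. Mannitol with 16.5 mM glucose keeps S near 1 for about 20 minutes, less certainly at high doses.

Therefore, choose non-suppressive glucose by comparison with about 5 mM, and equilibrate without mannitol. Validate mannitol against iso-osmotic glucose-only perfusion, then fit both baseline and test inside that window.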